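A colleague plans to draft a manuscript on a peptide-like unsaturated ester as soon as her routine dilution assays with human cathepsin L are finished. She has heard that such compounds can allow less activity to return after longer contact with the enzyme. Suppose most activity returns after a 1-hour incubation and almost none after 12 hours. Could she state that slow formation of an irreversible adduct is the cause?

She could offer it as the likeliest explanation, but could not state it as fact. Some of these esters do suppress cathepsin L within 30 minutes, permit recovery after an hour, and permit almost none after 12. A complex that gradually becomes permanently bonded is the best reading, though one that merely tightens would also fit. Recovery from a reversible aldehyde falls just as far.

Her plan needs two additions. First, she should calculate each recovery as the final steady rate over that of vehicle-treated enzyme of the same age, since cathepsin L alone loses more than a third of its activity over that interval. Known reversible and irreversible inhibitors belong at both times.

Second, she should try prolonged dialysis and mass spectrometry on the 12-hour sample. The word "irreversible" requires that activity remain absent and the adduct remain present. If she uses native spectra, she should look at high collision energy, because reversible adducts can survive gentle settings.

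Until then, she should report both recoveries, write "probably through slow formation of an irreversible adduct", and leave the ester unclassified.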